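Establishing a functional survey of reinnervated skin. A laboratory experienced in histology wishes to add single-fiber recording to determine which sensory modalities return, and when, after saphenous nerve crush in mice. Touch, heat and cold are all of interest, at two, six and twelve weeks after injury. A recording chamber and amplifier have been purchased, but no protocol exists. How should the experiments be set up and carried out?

Use the ex vivo saphenous skin-nerve preparation, practicing on uninjured mice until yields are steady. Start with about six injured and six sham mice per time point. Under anesthesia with analgesia, crush at a fixed mid-thigh site for 30 seconds and mark it with carbon.

After euthanasia, remove shaved hindlimb skin with its nerve and pin it dermis up in oxygenated synthetic interstitial fluid at pH 7.4 and 33 to 35°C, since cooler baths may obscure sensitive cold fibers. Tease filaments under oil in an adjoining chamber, proximal to the crush. Search electrically as well as mechanically, because axons may arrive before they become responsive. Both searches can miss sparse, strong cold responders, so in every group also pass a small ice cube just above the dermis, listening for brisk firing. Conduction below about 1.2 m/s indicates C fibers and above 10 m/s A-beta, although regenerating axons conduct slowly and can be misclassified.

Map each field, apply graded forces of roughly 1 to 200 mN, then isolate it with a ring. Cool to 5°C and heat to 48°C at about 1°C per second, measuring at the skin. Leave several minutes between stimuli and heat last, since it sensitizes. This requires a stimulator, digitizer, calibrated force probe and temperature controller.

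Aim for ten units per mouse, recorded blind, and compare responder proportions, thresholds and firing with mouse as the replicate. Units found with ice would inflate those proportions, so report them separately as positive filaments per filament tested. Expect sparse distal responses at two weeks, so search proximally first and use multiunit bundles if necessary. Afterward, fix the mapped skin for PGP9.5 staining to relate function to innervation.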